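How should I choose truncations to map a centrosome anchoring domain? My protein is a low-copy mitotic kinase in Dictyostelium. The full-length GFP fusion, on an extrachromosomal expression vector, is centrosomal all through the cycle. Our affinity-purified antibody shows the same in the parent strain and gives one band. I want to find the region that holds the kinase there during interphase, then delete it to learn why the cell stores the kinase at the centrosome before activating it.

First establish that there is an interphase pool to anchor. Overexpression can make a kinase that visits for minutes look permanent. An antibody can give the same impression by binding a permanent centrosomal protein hidden in the same band, even after affinity purification. Neither observation validates the other, and your truncations might map binding that occurs only with excess protein.

1. Build a knock-in. Place codon-optimized mNeonGreen and a resistance cassette between the last 500–700 coding base pairs, without the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Linearize, transform and verify by genomic PCR.
2. If you can barely see it, use tandem mNeonGreen with a flexible linker and differently coded copies. Boosting expression would defeat the purpose.
3. Compare growth, development and mitotic length with the parent.
4. Coexpress red tubulin. Set zero at interphase microtubule breakdown, and take spindle elongation as anaphase.
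5. Keep log-phase cells in low-fluorescence medium overnight, then refresh it with 2 mg/mL ascorbic acid. Film random fields by spinning disk, taking about ten slices 0.3 µm apart every 15 seconds. Expect a mitosis within a couple of hours.
6. Note each arrival and departure time t. With anaphase at A and cytokinesis at C, convert early events to t/A and late ones to (t−A)/(C−A). Negative values are premitotic. Give means, standard deviations and cell counts.
7. Check that the proportion of positive unsynchronized cells roughly fits that window.

If the interphase signal persists, make your truncations at the endogenous locus. If a healthy line shows only a mitotic visit, map what recruits the kinase then, remembering that arrival does not establish activation. Describe the interphase pool as "not detectable," since it could be faint or disturbed by the tag. There is little direct evidence for the cross-reaction explanation, so try your antibody on null or depleted cells if feasible.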